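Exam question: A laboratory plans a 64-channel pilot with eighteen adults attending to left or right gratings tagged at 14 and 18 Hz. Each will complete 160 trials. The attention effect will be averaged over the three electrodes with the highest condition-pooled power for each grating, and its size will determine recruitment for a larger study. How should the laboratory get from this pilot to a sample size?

Model answer: A sample size inherits the assumptions of the effect estimate behind it. This estimate assumes that the greatest change coincides with the greatest signal. Wherever a distribution can spread as well as grow, measuring at its maximum may capture little of the change.

The highest-power electrodes will usually be contralateral to each grating, but attention effects can be ipsilateral, perhaps through a broadening of the response. The pilot could therefore yield too small an estimate, prompting excessive recruitment or cancellation. The size of the loss is unknown, so no correction factor can be applied.

The laboratory must find the effect before sizing it. It should test attended against unattended maps over all 64 channels with a cluster-based permutation test, using neighbours that connect across the midline, at least 1,000 sign flips and a correction for two tags.

Averaging within the winning cluster would then err the other way, because those electrodes were selected for their large differences. Instead, each person's electrodes should be defined from the other seventeen. The mean and standard deviation of these held-out differences, with allowance for the pilot's uncertainty, go into the power calculation.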